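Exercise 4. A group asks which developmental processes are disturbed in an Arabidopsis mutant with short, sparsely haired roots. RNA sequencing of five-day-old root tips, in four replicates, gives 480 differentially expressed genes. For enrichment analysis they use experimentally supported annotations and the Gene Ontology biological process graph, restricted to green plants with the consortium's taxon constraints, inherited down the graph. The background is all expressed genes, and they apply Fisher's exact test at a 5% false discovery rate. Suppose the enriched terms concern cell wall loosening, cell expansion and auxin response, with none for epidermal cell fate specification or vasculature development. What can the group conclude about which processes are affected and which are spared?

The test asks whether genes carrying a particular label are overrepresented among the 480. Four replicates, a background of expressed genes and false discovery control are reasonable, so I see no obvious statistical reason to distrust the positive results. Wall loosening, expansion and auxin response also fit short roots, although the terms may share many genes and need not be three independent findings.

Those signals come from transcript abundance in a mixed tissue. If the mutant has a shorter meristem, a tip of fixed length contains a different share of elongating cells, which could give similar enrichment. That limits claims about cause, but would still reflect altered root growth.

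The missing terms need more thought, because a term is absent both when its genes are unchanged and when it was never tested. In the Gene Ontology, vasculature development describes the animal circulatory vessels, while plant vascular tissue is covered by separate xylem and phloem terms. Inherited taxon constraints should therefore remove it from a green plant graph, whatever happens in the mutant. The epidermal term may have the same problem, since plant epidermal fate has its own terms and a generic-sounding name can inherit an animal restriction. Would the plant equivalents make up for those deletions? Only if every relevant Arabidopsis gene had also been annotated to them. A curator describing a root patterning gene could reasonably have chosen the generic epidermal term, and deleting that term would discard the annotation without moving it anywhere. The filter therefore risks removing real plant biology along with the animal branch. I cannot work out how much from the description, since that depends on the ontology release and on curators' choices.

This matters more than low power, because no number of replicates can enrich a term that never reaches the test. Sparse hairs also make faulty fate specification a live possibility.

The group can conclude that genes associated with wall loosening, expansion and auxin response are overrepresented among those altered. They cannot call epidermal fate or vascular development spared, because the inherited constraints may have kept both from being tested. My one check would be to list the deleted terms that carry experimental plant annotations, starting with these two and their descendants, and rerun the analysis with them restored. I am very sure that sparing is unsupported, and fairly confident that the filter removed the named terms.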